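A cell making a little fluorescent protein can vanish into its own natural glow. This is probably why a DNA vector carrying a dim reporter yields fewer positive cells than one carrying a bright reporter, and gets blamed for poor delivery.

Lung cultures grown in air cover themselves with liquid, some far more deeply than others. Nanoparticles may take longer to cross a deep layer, so the cells beneath can be judged slow transporters. In both cases, a side property enters the score and is mistaken for the property under study.

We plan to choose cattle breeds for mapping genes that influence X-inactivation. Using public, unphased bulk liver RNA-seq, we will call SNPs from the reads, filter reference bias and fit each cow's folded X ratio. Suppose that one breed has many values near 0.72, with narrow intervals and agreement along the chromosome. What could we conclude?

Breeds, too, would be ranked on a number with several inputs, and whichever has most of an unwanted input gains a false lead.

| Score | Intended meaning | Other input |
|---|---|---|
| Percent glowing | Delivery | Reporter brightness |
| Early crossing | Cellular transport | Liquid depth, possibly |
| X ratio | Inactivation skew | Sample-wide allelic imbalance |

Some public cow samples have such imbalance, perhaps from pooling, contamination or chimerism. A breed represented by many of them would attract a pointless mapping project.

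So far, we could claim only X-linked allelic imbalance, however tight the estimates. For every sample, repeat the calling, filtering and fitting, with identical thresholds, on the two autosomes nearest the X in size. Reject the sample if either folded estimate is 0.60 or more, then see whether the breed still stands out.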